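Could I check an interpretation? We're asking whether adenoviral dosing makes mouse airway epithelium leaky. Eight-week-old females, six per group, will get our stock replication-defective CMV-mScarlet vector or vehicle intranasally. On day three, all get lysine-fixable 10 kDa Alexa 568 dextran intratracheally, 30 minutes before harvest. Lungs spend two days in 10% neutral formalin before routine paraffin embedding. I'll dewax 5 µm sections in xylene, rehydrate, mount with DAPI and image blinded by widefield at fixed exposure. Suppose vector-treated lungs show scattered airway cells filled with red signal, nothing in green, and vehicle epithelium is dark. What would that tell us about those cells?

The inference runs from a leaky barrier, to dextran entering and being fixed in tissue, to red light at the camera. Retention is plausible, because formalin crosslinks lysine-fixable dextran to nearby protein, allowing it to persist through solvents. Autofluorescence deserves a thought in fixed, possibly inflamed lung, but red cells, elastin and macrophage pigment generally glow in green too. Your empty green channel argues against them.

The harder question is whether dextran is the only red label left. mScarlet and Alexa 568 overlap so closely that ordinary widefield filters cannot separate them. It is tempting to assume that paraffin processing destroys fluorescent proteins, but the loss can be partial, though results differ between labs. The chromophore is covalently built into a sturdy barrel, and molecules that stay folded can fluoresce after rehydration. Three days of CMV-driven expression can produce so much protein that a small surviving fraction would be visible. Vehicle mice have no mScarlet, so their darkness cannot distinguish the two sources, and neither can blinding or fixed exposure.

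The pattern matters as well. Dextran passing through loosened junctions should mainly outline cells or collect beneath them, while endocytosis should give puncta. Filling a cell requires something like a damaged plasma membrane or uptake by a secretory cell. That could happen after dosing, but scattered, uniformly filled cells are also exactly what patchy transduction with a soluble reporter would give. Staining for mScarlet would not settle it, since transduced cells might also be the permeable ones.

I would read these as probably transduced cells showing residual mScarlet, with their permeability still unknown. I am only moderately sure of the source, but very sure that this comparison cannot establish leak. Add a few vector-treated mice that receive no dextran, and process and image them identically. If the same red cells appear, the reporter is enough to explain your picture. If those lungs are dark, you can attribute the filling to dextran entering individual cells.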